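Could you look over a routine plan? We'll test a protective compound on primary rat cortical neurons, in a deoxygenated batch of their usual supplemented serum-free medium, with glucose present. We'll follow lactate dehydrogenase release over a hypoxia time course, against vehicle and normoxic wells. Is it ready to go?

"Serum-free" caught my eye, because making cells less active can shelter them from an energy shortage. Taking serum from dividing neuroblastoma cells can remove most of their hypoxic injury, probably by cutting the ATP spent on translation. Results are mixed between labs, so anyone using such a line should compare it with and without serum.

That problem, though, depends on withdrawing a stimulus that the cells were growing on. Your neurons don't divide, and they keep all their normal supplements. Primary neurons can be injured in just this kind of medium, so there is no reason to add serum. Go ahead, and use your time course as usual to confirm clear but incomplete injury above the normoxic wells.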